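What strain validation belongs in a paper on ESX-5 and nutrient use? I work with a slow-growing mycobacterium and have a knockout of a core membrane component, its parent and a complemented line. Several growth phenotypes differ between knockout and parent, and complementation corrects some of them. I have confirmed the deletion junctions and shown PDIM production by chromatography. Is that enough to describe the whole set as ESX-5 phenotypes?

You also need a functional test of the outer membrane. Cells ordinarily cannot lose an ESX-5 core component unless that barrier is compromised, so making your knockout favored clones with something else wrong. Chromatography looks for just one such fault and can pass a leaky stock. Reports of leaks with intact PDIM are few, but your own strains are easy to examine.

Run ampicillin disc diffusion on the three lines side by side, including clavulanic acid to inhibit their beta-lactamase. Both compounds work in the periplasm, making sensitivity a proxy for entry. Choose a dose that distinguishes the parent from a known permeable strain, plate at least in triplicate, and weigh differences in inhibition area against the scatter.

Enlarged zones in both the knockout and the complemented line suggest a secondary envelope defect, whatever the lipids show. Rule out failed complementation by confirming recovered PE_PGRS secretion. Then state that the background is leaky, restrict your conclusions to it, and assign only the corrected phenotypes to ESX-5. The uncorrected ones cannot be credited to your gene.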